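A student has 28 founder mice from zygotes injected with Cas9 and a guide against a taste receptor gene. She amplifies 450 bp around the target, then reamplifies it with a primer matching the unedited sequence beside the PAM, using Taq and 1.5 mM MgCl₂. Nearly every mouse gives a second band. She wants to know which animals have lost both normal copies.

Why not count every band as wild type, as usual? Taq can also amplify small-indel alleles in this buffer, concealing biallelic mutants.

What should she test? She should try both hotter annealing and 0.75–1.5 mM MgCl₂ on wild type and known one-base mutants. Heat can suffice at 16–30 cycles, but labs' findings vary.

Which conditions should she keep? Wild type must amplify in triplicate while mutants stay blank. A narrow range around 0.8–1.0 mM can achieve this through 40–45 cycles, still detecting about 1% wild type. She then sequences founders lacking only the second band.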